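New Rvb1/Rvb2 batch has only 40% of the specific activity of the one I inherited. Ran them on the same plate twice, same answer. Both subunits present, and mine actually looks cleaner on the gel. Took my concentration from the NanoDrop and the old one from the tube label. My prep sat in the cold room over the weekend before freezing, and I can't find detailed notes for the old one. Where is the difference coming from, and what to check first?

My first suspect is concentration, since the two numbers aren't comparable. Rvb1/Rvb2 absorbs weakly at 280 nm, so nucleotide or nucleic acid easily inflates my reading, and the old label is unverified. I'll run dilutions of both on one Coomassie gel with BSA standards and recalculate. I'll also check my extinction coefficient and A260/A280, where much above 0.7 suggests contamination.

If the gap survives, the dirtier old prep may contain another ATPase, making my lower rate the true one. Assaying gel filtration fractions from both will show whether activity tracks the complex.

The weekend comes third, and aggregates or extra monomer on those traces would point to it. In that case, I'll remake it and freeze promptly, holding one aliquot cold for three days as a comparison.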